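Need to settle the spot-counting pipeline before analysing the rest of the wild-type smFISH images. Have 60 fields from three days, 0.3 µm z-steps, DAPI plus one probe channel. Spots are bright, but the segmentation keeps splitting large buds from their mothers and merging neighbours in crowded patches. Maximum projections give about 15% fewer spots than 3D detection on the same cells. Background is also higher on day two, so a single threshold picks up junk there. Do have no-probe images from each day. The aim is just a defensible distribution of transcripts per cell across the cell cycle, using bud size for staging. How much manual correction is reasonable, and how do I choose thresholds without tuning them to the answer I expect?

Use 3D detection, set thresholds from each day's no-probe images, and correct outlines by hand with the spots hidden. The 15% loss in projections probably comes from overlapping spots, which would particularly undercount your highest-expressing cells.

Apply the same Laplacian-of-Gaussian filter throughout, for example in Big-FISH, to suppress diffuse background. Then fix one rule in advance, such as the lowest threshold giving under 0.1 false spots per no-probe cell. Day two gets its own value by the same rule. Check that each threshold lies on the plateau of spot count against threshold, and that moving it 20% either way preserves your conclusion. If day two has no plateau, report results with and without it.

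Correcting 10 to 20% of cells is reasonable, but much beyond that I'd retrain Cellpose on a few corrected fields. Never edit individual spots. Count mother and bud as one cell until cytokinesis, using DAPI to help pair them and bud-to-mother size ratio for staging. Exclude unresolvable clumps and incompletely imaged cells, but repair split buds, since dropping them would selectively remove late-cycle cells.

Lock the settings on about three fields per day, log every edit and exclusion, and have a colleague independently correct 50 cells to check agreement. Plot the days separately before pooling, as they are your three replicates.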